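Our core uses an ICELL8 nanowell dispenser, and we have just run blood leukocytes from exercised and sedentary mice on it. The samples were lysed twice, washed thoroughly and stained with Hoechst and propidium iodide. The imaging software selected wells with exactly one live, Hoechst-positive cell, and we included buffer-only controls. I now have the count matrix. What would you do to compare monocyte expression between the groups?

Start by measuring haemoglobin RNA in every well. Your software counted nuclei, so a well holding a monocyte and a reticulocyte looks like a perfect singlet, and the monocyte's genes carry it through ordinary QC. Some red cells survive lysis, so plan for a large minority of wells to be affected, although you must establish the rate on this instrument yourself.

Average log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and calculate the globin fraction of each library. Inspect histograms of the average and the individual genes. Separate peaks in which all four rise together point to co-dispensed red cells, whereas an even background shared with cell-free wells points to ambient RNA.

Divide the wells at the troughs and put that category in your exercise model, or use the score itself if there are no troughs. Keep recognisable monocytes with enough non-globin reads, since deleting all positives could waste much of the chip. Finally, compare categories across mice, chips and groups, and confirm your main hits among wells without globin.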